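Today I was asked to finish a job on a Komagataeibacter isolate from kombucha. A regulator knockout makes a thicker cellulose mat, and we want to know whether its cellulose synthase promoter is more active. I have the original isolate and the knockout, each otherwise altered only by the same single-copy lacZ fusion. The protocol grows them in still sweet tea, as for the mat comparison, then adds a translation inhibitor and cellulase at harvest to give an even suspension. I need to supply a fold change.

These samples end up without a mat, so I should think about when it disappears. I would worry if someone had deleted a cellulose gene to make the cultures manageable. Such a deletion can interact with a regulator mutation and create an apparent effect on the promoter, even when it is in both strains. But my strains have all their matrix genes. They build their mats normally, and the cellulose is digested only as reporter synthesis is stopped. There is no extra mutation to interact with, so the ordinary two-strain comparison is right.

First, I will start several independent cultures of each strain, keeping the tea, temperature, vessel and harvest time the same as in the mat comparison. They will stay still, since shaking would change the conditions I am trying to explain.

Next, I will collect each mat with its liquid and give every sample the same inhibitor and cellulase treatment. I will wash the cells into assay buffer to remove the tea's colour and acidity, then read OD600 from that suspension. If fragments persist, I will cross-check against total protein in the washed cells, because missed biomass would make the thicker mat seem more active.

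Then I will run the enzyme assay, record time and sample volume, and calculate Miller units as 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

Finally, I will take the difference in mean log activity between knockout and parent, and back-transform it and its confidence limits to get the fold change. The absolute difference will go beside it. A ratio clearly above one would support repression of this promoter, directly or indirectly. A ratio close to one with a tight interval would send me looking for another reason for the thicker mat. I can start the cultures this afternoon with the two strains I have.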